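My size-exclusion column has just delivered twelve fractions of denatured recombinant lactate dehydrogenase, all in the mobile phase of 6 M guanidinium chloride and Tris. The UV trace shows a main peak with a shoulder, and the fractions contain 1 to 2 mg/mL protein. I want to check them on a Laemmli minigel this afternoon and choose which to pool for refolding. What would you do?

Dilute an aliquot of each fraction with an equal volume of water, giving 3 M throughout. Add a quarter volume of 5× Laemmli buffer, boil, and load immediately. Guanidinium will precipitate with the detergent, so simply leaving the gel running risks distorted lanes. Start at 80 V and wait for both a deposit in the wells and dye entry into the stacking layer. With the supply off, flush out the deposit and change the running buffer, then resume and stain. Enough protein should enter to compare fractions without prior cleanup.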